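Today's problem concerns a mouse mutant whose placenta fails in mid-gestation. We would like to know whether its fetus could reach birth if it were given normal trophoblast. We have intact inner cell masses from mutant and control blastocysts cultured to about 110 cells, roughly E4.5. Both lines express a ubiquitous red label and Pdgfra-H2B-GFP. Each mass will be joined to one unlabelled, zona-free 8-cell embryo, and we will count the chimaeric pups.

Your pup count will depend heavily on which side of each mass touches its host. Put the primitive endoderm against the blastomeres. Left outermost, it occupies surface that should be trophectoderm, and the embryo can implant but will not reach term. Pair at random and you will lose many embryos, controls included, for reasons unrelated to the mutation. We suspect that trophectoderm cannot spread over another polarised epithelium, but that remains unproven.

Red will not tell you which side is which, so use the green. Keep the partners apart in M2 with 300 µg/ml phytohaemagglutinin, roll the green layer towards the host under fluorescence, and nudge until they stick. Rinse in M2, move them to KSOM under oil, and check that nothing has rolled. Transfer to the oviducts of day-one pseudopregnant females after about 24 hours.

Please do not take a cavity as proof of success. Green cells on the outer surface mean failure. Grow a pilot batch for 48 hours and stain for CDX2 to see whether unbroken trophectoderm surrounds every donor cell.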